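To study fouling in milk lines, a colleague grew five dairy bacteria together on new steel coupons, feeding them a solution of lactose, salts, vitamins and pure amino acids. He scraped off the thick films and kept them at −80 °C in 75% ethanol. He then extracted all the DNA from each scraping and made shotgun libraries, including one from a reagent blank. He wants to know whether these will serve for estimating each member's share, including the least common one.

Shotgun reads are drawn from whatever DNA enters the library, roughly in proportion to its amount. In raw milk, the animal's cells supply nearly all of that DNA, leaving few reads for uncommon bacteria. That is when it pays to lyse host cells and destroy their DNA first, an option that ethanol preservation does not automatically close.

These films, however, were fed a solution of defined chemicals on new steel. No animal cells entered the system, so there is no host fraction to remove. His libraries are suitable as they stand. A depletion treatment could even distort the proportions he wants by stripping away extracellular DNA and DNA from damaged cells.

He should sequence the libraries, assign reads with Kraken2 and check doubtful hits with BLAST. The blank will help him judge whether a faint signal comes from reagents. If the least common member is poorly covered, he can plan a deeper run by multiplying its observed reads per million by the proposed depth in millions, which gives its expected read count.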